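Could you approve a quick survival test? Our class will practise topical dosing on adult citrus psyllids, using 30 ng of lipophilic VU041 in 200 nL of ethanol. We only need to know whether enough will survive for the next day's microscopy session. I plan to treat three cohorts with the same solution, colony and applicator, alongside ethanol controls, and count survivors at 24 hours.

Your droplet lands on a protective surface, and anything that crosses such a surface poorly can seem much milder than it is. That may well happen here. VU041 can appear inactive in plain ethanol although it is potent with 0.01% Tween-80, which probably helps it spread and enter the cuticle.

This misleads only someone who takes survival as a measure of the compound's potency. You are asking how many insects survive one particular preparation, and you are testing exactly that preparation. Any shortfall in uptake will apply on the class day too, so it belongs in your answer. Run the test as written, and use the surviving fraction to decide how many psyllids to supply.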